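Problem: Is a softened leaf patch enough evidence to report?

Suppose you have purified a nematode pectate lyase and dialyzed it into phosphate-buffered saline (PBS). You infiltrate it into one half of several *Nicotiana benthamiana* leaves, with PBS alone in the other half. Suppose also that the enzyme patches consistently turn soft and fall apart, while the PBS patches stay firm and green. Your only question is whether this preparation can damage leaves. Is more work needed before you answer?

The tissue macerates with the enzyme already in PBS, and the matching control stays healthy. That settles the question you asked.

PBS becomes a concern when a pectate lyase does little or nothing to the leaf. A nematode enzyme with an acidic optimum can leave only faint yellow lesions on *N. benthamiana* after a week in PBS, yet macerate it within hours at pH 3.8. A weak result would therefore call for finding the enzyme's pH optimum, dialyzing it into a phosphate-free buffer near that value, and infiltrating again beside that buffer alone.

Here there is no weak result to explain. Another buffer might make the damage faster or more extensive, but it could not undo the damage seen in this one. You are also not ranking the enzyme against others or estimating the most it can do.

Photograph the paired patches, and record the protein concentration, the buffer and the time since infiltration. Skip the pH series, and report that the preparation macerates *N. benthamiana* leaves in PBS.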